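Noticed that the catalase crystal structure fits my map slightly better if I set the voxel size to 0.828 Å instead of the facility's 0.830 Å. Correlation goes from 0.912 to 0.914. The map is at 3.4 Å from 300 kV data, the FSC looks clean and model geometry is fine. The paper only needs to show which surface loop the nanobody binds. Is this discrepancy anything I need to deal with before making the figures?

No, you can go ahead with the figures. The difference is 0.24%, well within the usual uncertainty of a magnification calibration, which is often around 1%. Across a catalase tetramer roughly 100 Å wide it amounts to about 0.24 Å, or 0.12 Å from centre to surface. At 3.4 Å resolution, that can't change which loop the nanobody binds. A correlation gain of 0.002 is also weak evidence that 0.828 Å is the truer value, since crystal packing, cooling and small unit-cell errors can alter the reference structure by a similar amount.

I'd keep 0.830 Å and use it consistently for the map, half maps, model refinement, methods and deposition. There is no need to reprocess. Just make sure the viewing session you use for the figures hasn't kept your trial voxel size.

For the paper, show an overall view with the nanobody in its own colour, then a close-up of the loop and the nanobody's binding loops in density, at the same stated contour level. If the nanobody is weaker than the catalase core, as is common, a map filtered by local resolution will usually show it more clearly.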